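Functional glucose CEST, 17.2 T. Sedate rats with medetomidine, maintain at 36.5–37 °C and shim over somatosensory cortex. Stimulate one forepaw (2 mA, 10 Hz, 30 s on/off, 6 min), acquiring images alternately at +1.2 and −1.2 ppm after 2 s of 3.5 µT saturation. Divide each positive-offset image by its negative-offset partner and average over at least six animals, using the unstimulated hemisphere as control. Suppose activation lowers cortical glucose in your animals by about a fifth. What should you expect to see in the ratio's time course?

Let's follow a cortical glucose molecule. During saturation at +1.2 ppm, its hydroxyl protons repeatedly pass saturation to water, darkening that image. At −1.2 ppm it does much less. When activation consumes it, the positive-offset image brightens, so our ratio rises. Losing a fifth of roughly 1–2 mM glucose removes only a millimolar or two of exchanging protons against 110 M water protons, so even with exchange amplification the effect is small.

Meanwhile, the surrounding water experiences a BOLD response, which could exceed the glucose effect in either image. It brightens both offsets similarly, however, so division largely cancels it. Because the partners are acquired seconds apart, we may get blips at transitions, which interpolating them to common times will reduce.

Does the glucose pool reset between blocks? Consumption and resupply take time, so recovery may be incomplete after 30 seconds. That would round off and shrink the modulation without reversing it.

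We should expect the ratio to rise during stimulation in cortex opposite the paw, by roughly a tenth to a few tenths of a percent, and relax towards baseline during rest across the six cycles. The unstimulated hemisphere should stay essentially flat.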